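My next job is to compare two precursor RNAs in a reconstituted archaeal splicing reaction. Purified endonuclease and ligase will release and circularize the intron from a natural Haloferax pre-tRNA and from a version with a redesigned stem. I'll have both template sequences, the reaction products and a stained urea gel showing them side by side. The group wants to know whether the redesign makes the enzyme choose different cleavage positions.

Above all, I need to sequence the junctions of both circles, because that is where the cleavage positions are recorded. It would be quicker to call a higher band a moved cut, but a helix mutant of a tagged fly leucine tRNA reporter runs slowly on urea gels with the same junction as wild type. No one knows why. That hasn't been established for untagged archaeal circles, and my redesign could truly redirect the enzyme, so I have to check these products.

Before touching the samples, I'll predict the sequence and length of each circle under the original cuts. If the redesign puts extra bases within the intron, the circle will be longer even with an identical junction.

Next I'll reverse transcribe both reactions and amplify with primers pointing away from each other within the intron. I'll look for a ladder with rungs one circle length apart, which would support circularity. Then I'll sequence the junctions and align each against the precursor it came from. Any acquired exon bases or missing intron bases will mark a changed boundary.

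What if the product is a doublet? I can't call that two cleavage choices, and I can't use one clean bulk read to claim a shared junction either. One band might be unligated intron, which this PCR would miss. My first attempt will be to excise each band and sequence it alone. Even if the reads agree, I won't claim two intact circles, since a nicked circle or a little of the neighbouring band would read the same way.

While waiting, I'll describe any migration difference as unexplained. Different junctions will mean mapping the new cuts. With matching junctions and equal predicted lengths, I'll tell the group that the shift has an unknown cause and that I detected no change in cleavage positions.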